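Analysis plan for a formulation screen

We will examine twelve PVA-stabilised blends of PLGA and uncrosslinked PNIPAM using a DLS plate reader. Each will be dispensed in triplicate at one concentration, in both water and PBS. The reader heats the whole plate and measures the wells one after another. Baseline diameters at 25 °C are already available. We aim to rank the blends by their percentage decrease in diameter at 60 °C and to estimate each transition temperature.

Rank the blends only on direct jumps from 25 to 60 °C at a common, measured rate of at least about 10 °C/min. Reading every well at every degree would create a very slow ramp. These particles stay larger after slow heating, even with long holds in water, so good candidates could appear inactive.

We will log temperature in a spare filled well. If the plate heats too slowly, we will use cuvettes in a preheated holder. Five readings will begin about 30 seconds after the sample reaches temperature. The outcome will be 100 × (1 − hot diameter/cold diameter), using volume means, with recovery checked over three cycles.

PBS samples will be heated a few at a time and read immediately, because aggregation lasting hours would otherwise confound formulation with reading order. How these blends behave in salt is not established, so each will be compared with its water wells. Every value will carry its rate, medium and time since heating.

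A separate plate, stepped through 30–36 °C by single degrees, will supply transition temperatures only.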